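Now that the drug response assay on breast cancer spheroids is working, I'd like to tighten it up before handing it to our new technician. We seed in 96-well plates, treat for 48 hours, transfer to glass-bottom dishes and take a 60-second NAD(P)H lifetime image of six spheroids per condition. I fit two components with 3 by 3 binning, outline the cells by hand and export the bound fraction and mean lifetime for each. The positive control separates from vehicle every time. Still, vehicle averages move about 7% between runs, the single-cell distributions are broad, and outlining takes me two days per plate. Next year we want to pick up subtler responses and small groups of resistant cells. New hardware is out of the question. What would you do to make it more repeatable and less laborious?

I'd automate the outlining and switch to one fit per cell first, since you can test both on existing files. Run Cellpose on the intensity images, fine-tune it with your hand outlines, and validate it on a separate run that includes treated spheroids. Then sum the unbinned decays within each cell, excluding nuclei consistently, and fit two components with fixed analysis settings. Aim for at least 10,000 photons per cell. If the bound fraction stays noisy, as it can even after pooling, compare cells using phasors, or fix the component lifetimes from pooled data, provided treatment doesn't shift them.

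Pooling may raise your mean lifetimes and bound fractions, because fits to sparse 3 by 3 decays can read low. This varies with photon count and fitting method and may not affect you, so analyse one plate both ways. If they differ, reprocess any earlier runs you want to compare.

The 7% drift needs its own check. Record the instrument response and a stable dye standard, such as coumarin 6 in ethanol, at the same temperature each session. If the standard moves, look at warm-up, count rate and calibration. If it holds, look at culture and handling, which I think more likely. Standardise passage range, spheroid diameter, medium, feeding time and laser power, and image at one depth, around 20 to 40 µm if your optics allow. Hold samples at 37 °C with controlled pH and allow a fixed recovery after transfer, say 30 minutes. Randomise imaging order, include vehicle at the start and end, and express responses relative to that run's vehicle.

To see how much of the broad spread is real, take two consecutive 30-second images and compare the same cells. Differences that repeat are probably biological or positional, so check distance from the spheroid edge before calling anything resistant.

For subtler responses, spend the saved time on at least three independent runs, analysing cells within spheroids within runs. A 5% subpopulation gives only 15 cells among 300, so test your detection limit with known mixtures of sensitive and resistant cells, and confirm resistance by regrowth.

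Before handing over, use the new analysis to set pass limits for the standard, photon counts and positive control, then have the technician run one plate alongside you.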